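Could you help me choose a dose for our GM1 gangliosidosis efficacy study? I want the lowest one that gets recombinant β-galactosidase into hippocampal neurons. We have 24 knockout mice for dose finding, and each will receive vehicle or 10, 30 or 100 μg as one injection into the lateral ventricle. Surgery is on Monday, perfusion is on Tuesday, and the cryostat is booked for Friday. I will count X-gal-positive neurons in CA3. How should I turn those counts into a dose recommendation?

Your Tuesday perfusion comes only a day after dosing, when staining lies mainly around vessels. Hippocampal neurons take about two days to become positive, even though cerebrospinal fluid turns over within hours. Every dose could look ineffective, sending you to a higher one needlessly.

Move perfusion to Wednesday, at least 48 hours after each injection, and keep that interval equal across doses. If you can add mice, collect them at 72 to 96 hours as a precaution against slower arrival. Waiting should cost little, since the enzyme's half-life in fibroblasts is about nine days, although neurons may differ.

Count CA3 neurons separately from vessels. Let the vehicle group define background, and add wild-type sections to show the normal pattern. Decide beforehand what fraction of positive neurons you require, then take forward the lowest dose that consistently reaches it. If a dose stains only vessels, repeat it with a later collection before rejecting it.

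The timing evidence is thin and applies to 100 μg, so give the lower doses priority for those extra mice.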